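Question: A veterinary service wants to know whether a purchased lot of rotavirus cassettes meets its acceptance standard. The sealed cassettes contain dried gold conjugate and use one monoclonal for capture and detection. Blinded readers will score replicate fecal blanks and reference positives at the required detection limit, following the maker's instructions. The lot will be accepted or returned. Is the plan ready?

Model answer: Two reagents depend on the same sites, and when sites are scarce, the better placed can dispossess the other. Natural transfer RNAs similarly take codons from laboratory-made ones, probably helped by their chemical modifications. In a same-antibody strip, heavy coating or abundant conjugate may hide epitopes from the capture line and weaken it. This varies between laboratories, which is why developers should check by titrating both.

The service, however, is asking only how these finished cassettes perform. Any masking is part of that performance and will be equally present in use. A lot that misses the reference positives fails whatever the reason, and one that meets the standard passes even if another recipe would be better. The plan should run unchanged.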